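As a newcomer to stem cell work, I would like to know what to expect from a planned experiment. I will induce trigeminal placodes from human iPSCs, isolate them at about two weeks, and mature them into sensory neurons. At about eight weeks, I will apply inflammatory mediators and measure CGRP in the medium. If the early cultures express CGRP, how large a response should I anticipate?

The CGRP in such a sample comes from neurons that have kept expressing it throughout maturation, and that depends on other cells staying with the placodes. Isolated placodes largely lose it soon afterward, so expect little to measure under your plan, however good the early staining looks. The neighboring flat cells might direct cell fate or might only provide support.

To retain the response, lift the complete culture with Accutase on day 15 and put it back on Matrigel at 200,000 cells/cm². Grow it until day 55 or later with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Compare 24 hours of inflammatory soup with vehicle by ELISA, at equal forskolin, and use 80 mM KCl for four hours as your positive control.

Soup can then raise release roughly threefold. That figure comes from one induction protocol and a medium without added NGF, so verify it in your first batch. Plan on mixed wells, and skip the isolation step.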